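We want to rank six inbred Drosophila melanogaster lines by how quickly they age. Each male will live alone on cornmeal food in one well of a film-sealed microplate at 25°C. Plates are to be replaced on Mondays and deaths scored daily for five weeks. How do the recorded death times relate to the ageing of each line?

Start with the well. Moist food releases vapour, which condenses into droplets that merge and appear to kill flies accidentally. As a simple model, write:

Observed death rate = A(line, age) + W(line, age, days since transfer).

A represents ageing and W represents wet housing. Because W depends on the line, identical handling does not cancel it, and a weekly schedule may rank tolerance of wetness.

W should be smallest in fresh plates, so transfer every 2–3 days. Use 96-well plates with 170 µL of cooled, surface-dry food, aspirating flies through crosses cut in the film. Larger wells address drying, which seems the lesser hazard, and may harm older flies.

The model also supplies a check. For each day since transfer, divide deaths by flies alive at that day's start. Ageing does not reset with a new plate, so repeated drops after replacement implicate W.

Water is not a proven cause, and W may never reach zero. Lengthen the interval only if every line tolerates it through a five-week pilot against frequent changes and vials.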